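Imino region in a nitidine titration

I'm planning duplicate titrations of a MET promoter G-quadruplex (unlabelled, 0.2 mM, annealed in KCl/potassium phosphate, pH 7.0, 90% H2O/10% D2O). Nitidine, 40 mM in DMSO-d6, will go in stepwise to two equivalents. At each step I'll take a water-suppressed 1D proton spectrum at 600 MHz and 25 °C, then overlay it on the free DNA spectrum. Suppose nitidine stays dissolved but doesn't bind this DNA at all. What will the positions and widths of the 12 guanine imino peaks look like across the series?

The signal comes from guanine imino protons protected by hydrogen bonding in the quartets. Without binding, it can change only if the additions alter the fold, the exchange with water or the measurement conditions.

The main candidate is DMSO. Two equivalents means 0.4 mM nitidine, which requires about 1% by volume of the stock, or 5 μL in 500 μL. Appreciable changes to a potassium-stabilised quadruplex generally need many times that proportion. Solvent shifts should be roughly 0.01 ppm or less, and the viscosity increase of a few percent would barely affect widths. DMSO-d6 has no readily exchangeable deuterons to replace the imino protons, and D2O remains the dominant lock signal.

Dilution lowers DNA and potassium concentrations by only 1%, while phosphate holds the pH. The DNA therefore stays folded and in solution. Free nitidine has no imino protons, and its aromatic signals lie upfield of the roughly 10.5 to 12 ppm region.

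All 12 peaks should therefore retain essentially the same positions and widths throughout both titrations, given normal mixing and shimming. The overlays should nearly superimpose, with about 1% less intensity at the end and no new imino peaks.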